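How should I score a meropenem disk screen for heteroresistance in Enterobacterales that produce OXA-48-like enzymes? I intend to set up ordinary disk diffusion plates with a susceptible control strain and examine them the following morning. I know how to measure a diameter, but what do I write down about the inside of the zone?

If it is clear that morning, write "undetermined". These producers can form in-zone colonies that are invisible at 20 hours yet show by 40.

Record diameters at the standard time, then reincubate clear plates and the control to 40 hours altogether. Colonies make the screen presumptively positive, provided the control zone stays clear; otherwise, repeat it. Even with a good control, latecomers might be either a resistant subpopulation or ordinary survivors growing where the isolate's enzyme has removed drug. Reserve "screen-negative", which does not rule out heteroresistance, for zones still clear at 40 hours.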